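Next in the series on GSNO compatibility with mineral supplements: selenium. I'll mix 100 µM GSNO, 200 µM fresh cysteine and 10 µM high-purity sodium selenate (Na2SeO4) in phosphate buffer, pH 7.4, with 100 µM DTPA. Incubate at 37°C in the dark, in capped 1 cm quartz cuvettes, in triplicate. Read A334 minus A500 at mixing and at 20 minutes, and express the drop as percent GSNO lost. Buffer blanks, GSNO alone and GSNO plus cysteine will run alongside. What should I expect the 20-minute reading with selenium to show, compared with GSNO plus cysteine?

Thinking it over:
Selenium with a thiol and a nitrosothiol sounds like a recipe for catalytic NO release, since selenocystine and related diselenides do that, and selenite also reacts readily with thiols. Those routes all depend on reaching a reduced selenium species, though, and my bottle contains selenate. Selenium(VI) is kinetically very sluggish, much like sulfate, and organisms use enzymes to reduce it. I can't see 200 µM cysteine generating a useful amount of catalyst at pH 7.4 in twenty minutes.

Could something else in the salt do the work? Even a tenth of a percent of selenite would give only 10 nM, which would need hundreds of turnovers to shift the result by a few percent. With high-purity material that seems a remote concern. Trace copper and iron are held by DTPA, and darkness removes photolysis.

Cysteine itself will react. It takes the nitroso group from GSNO to form S-nitrosocysteine, which absorbs almost equally near 334 nm, so the exchange is largely invisible and my percentage really describes total nitrosothiol lost. Some real decay should follow through thiol-dependent chemistry, but it will be common to both mixtures. With metals chelated, I don't expect it to exhaust the substrate and conceal an acceleration.

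That leaves whether the optics could disguise a difference. The starting absorbance should be about 0.09, comfortably linear, although one percent loss is then only about 0.001, so a gap of a couple of points could be noise. Red elemental selenium could add absorbance that the A500 subtraction would only partly correct, but forming it requires the same reduction I've just found implausible. Selenate itself contributes nothing at either wavelength.

I expect the selenate cuvettes to show essentially the same twenty-minute loss as GSNO plus cysteine, within replicate scatter, with both probably losing somewhat more than GSNO alone. I'm quite sure of that, and I'll go ahead with the design unchanged, recording the result under sodium selenate.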